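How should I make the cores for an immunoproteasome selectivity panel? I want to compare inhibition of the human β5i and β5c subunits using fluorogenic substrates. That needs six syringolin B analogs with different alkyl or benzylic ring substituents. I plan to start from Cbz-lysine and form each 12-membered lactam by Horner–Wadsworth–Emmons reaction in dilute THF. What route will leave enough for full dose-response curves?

Most people would first cyclize the plain diamide, but that returns only about 20–60%. You can expect more like 80–90% with 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen.

Treat α-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol at 40 °C overnight. Then phosphonoacetylate, couple, oxidize and close.

Don't move Dmb to the amino alcohol for convenience. It ends up beside the aldehyde, where it prevents cyclization of one phenylalaninol-derived precursor and possibly others. Make all six from a shared ε-Dmb intermediate.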